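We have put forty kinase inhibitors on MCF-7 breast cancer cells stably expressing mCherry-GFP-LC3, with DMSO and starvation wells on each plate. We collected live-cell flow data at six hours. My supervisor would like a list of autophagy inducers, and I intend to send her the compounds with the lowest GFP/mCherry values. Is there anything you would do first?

I would split the channels. At your time point, an inducer may deplete red almost as much as green, leaving its ratio unremarkable. Repeat the plates alongside MCF-7 expressing LC3-free mCherry-GFP to account for unrelated brightness shifts. Compute 1 − [(drug/DMSO in LC3 cells)/(drug/DMSO in LC3-free cells)] from each channel's medians. Pick candidates by the GFP score, which reflects autolysosome formation, then use the mCherry score to judge degradation. Not all groups see this behaviour, so verify that your starvation wells lose red and that bafilomycin A1 largely prevents it.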